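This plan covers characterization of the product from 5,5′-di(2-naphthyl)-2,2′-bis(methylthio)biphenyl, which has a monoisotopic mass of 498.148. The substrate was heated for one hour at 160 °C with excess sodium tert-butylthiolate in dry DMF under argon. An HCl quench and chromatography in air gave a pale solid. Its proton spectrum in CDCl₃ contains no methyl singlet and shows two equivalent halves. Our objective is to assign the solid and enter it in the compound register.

The number of sulfur atoms will be established first, by high-resolution mass spectrometry with soft ionization. Under these conditions, a 2,2′-bis(methylthio)biaryl can expel one sulfur and close to a dibenzothiophene, which is therefore our leading candidate. Methyl loss and symmetry cannot distinguish it from the dithiol or cyclic disulfide.

After allowing for the ion type, we will compare the result with three neutral masses. The dithiol requires M − 28.031, or about 470.12. The disulfide requires M − 30.047, or about 468.10. The dibenzothiophene requires M − 62.019, or about 436.13. If the lightest ion could be a fragment, we will obtain sulfur analysis on the bulk solid. Oxidation state will be considered only if both sulfurs remain.

Next, we will locate the protons ortho to the central biaryl bond by their small couplings of up to about 2 Hz. Ring closure makes these deshielded bay protons, so a shift in the region of δ 8.5 will count as an early sign. A twisted dithiol or disulfide should resonate further upfield. Comparisons will use similarly substituted compounds, and two-dimensional NMR will distinguish the narrow naphthyl signals.

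Missing SH signals will not be counted in favor of the disulfide, since the dibenzothiophene has none either. We will instead treat a portion with borohydride. Reversible reduction to a thiol will indicate a disulfide, whereas the dibenzothiophene should be unchanged.

For firm confirmation, we will brominate dibenzothiophene at positions 2 and 8, perform a Miyaura borylation, and attach the naphthyl groups by Suzuki coupling. The spectra of this reference will be compared with those of our solid.

Evidence for the closure is narrow, and its mechanism, scope and temperature threshold are unknown, so registration will depend on our own measurements. If a product with both sulfurs is needed, we will try shorter or cooler reactions and monitor their sulfur count.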